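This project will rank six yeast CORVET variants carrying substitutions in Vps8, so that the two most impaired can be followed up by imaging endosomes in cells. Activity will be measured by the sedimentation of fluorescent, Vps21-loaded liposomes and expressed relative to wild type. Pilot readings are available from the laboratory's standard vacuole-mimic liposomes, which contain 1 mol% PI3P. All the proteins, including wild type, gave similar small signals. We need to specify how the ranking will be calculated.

**Eligible data.** Ranking will use new measurements at 10 mol% PI3P. The pilot membranes supply about a tenth of what efficient CORVET tethering needs. Active and defective complexes can therefore look alike, and dividing by a near-background wild-type value would magnify noise.

**Membranes.** PI3P will replace PC, giving dilinoleoyl PC, PE, PS and PA at 37.6, 18, 4.4 and 2 mol%, respectively. The remainder will be soy PI (18), long-chain PI3P (10), ergosterol (8), diacylglycerol (1) and fluorescent PE (1). Simple PC/PE and palmitoyl-oleoyl backgrounds are excluded because they fail even with abundant PI3P.

**Calculation.** After 5 minutes at 2,500 × g, tethering will be scored as T = 1 − (supernatant fluorescence / starting fluorescence). Relative activity will be (T of variant − T of buffer) / (T of wild type − T of buffer). Ranking will proceed only if wild type clearly exceeds both buffer-only and Rab-free controls.

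**Limits.** The chosen PI3P level rests on limited evidence and will be checked by titration with wild type. Liposome size, Rab density and protein concentration will stay fixed, since each may shift the requirement.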